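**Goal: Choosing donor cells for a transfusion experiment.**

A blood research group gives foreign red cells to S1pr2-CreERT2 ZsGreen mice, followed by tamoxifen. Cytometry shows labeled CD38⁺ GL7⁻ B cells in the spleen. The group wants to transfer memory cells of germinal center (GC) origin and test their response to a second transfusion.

Extensive division distinguishes most GC descendants from memory formed directly by activated cells, which S1pr2-CreERT2 also labels, even with late tamoxifen. The latter could be half your sample. Introduce Vav-tTA and tetO-H2B-mCherry, shut off mCherry with doxycycline three days before labeling, and transfer green memory cells as dim as that donor's GC cells. Selecting by isotype wastes true descendants, and selecting antigen binders may favor the wrong cells. Evidence across laboratories is inconsistent, and extrafollicular proliferation can blur the split, so first check for greater mutation, CD80, and PD-L2 in dim cells.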